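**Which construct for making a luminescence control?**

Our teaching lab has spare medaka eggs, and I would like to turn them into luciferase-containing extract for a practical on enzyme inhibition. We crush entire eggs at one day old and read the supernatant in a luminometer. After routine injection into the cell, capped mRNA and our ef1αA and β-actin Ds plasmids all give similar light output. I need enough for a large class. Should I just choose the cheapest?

**Best answer:** Use the ef1αA plasmid and put it in the yolk. Give each one-cell egg 2–4 nL containing 10 ng/µL plasmid plus 100 ng/µL Ac mRNA.

Your tie holds only for cytoplasmic delivery. Moving to yolk boosts ef1αA around three and a half times, while doing little or nothing for the others. Since you crush everything, luciferase made outside the embryo still counts. Somewhat more eggs die, leaving about triple the yield per egg injected. This hasn't been established across strains, so compare both routes on your luminometer before preparing the class batch.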